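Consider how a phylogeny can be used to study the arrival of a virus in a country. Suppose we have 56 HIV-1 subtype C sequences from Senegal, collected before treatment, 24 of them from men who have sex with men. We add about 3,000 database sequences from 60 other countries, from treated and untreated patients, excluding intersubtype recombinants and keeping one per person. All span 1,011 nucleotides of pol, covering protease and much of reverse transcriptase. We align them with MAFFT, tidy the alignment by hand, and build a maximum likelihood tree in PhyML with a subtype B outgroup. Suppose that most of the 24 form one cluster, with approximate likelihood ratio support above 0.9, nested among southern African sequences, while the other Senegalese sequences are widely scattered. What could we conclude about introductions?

We could conclude that subtype C entered Senegal several times, and that one introduced lineage, probably of southern African ancestry, spread among men who have sex with men.

The scattered Senegalese sequences have their closest relatives in different parts of the international tree, as expected from separate arrivals. The clustered sequences instead share an ancestor that excludes the foreign sequences around them, which is most simply explained by one arrival followed by local transmission. Their nesting within southern African diversity points to where that lineage came from.

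Because the database includes treated patients, we might ask whether drug resistance distorts the tree. Therapy selects the same protease and reverse transcriptase mutations in unrelated viruses, which can draw them together. To create this cluster, however, those changes would have to be shared by its members and outweigh the signal from the rest of the 1,011 nucleotides. These men were sampled before treatment, so their viruses have not converged under their own therapy, and any resistance passed along among them would itself reflect shared transmission. The cluster therefore stands.

The tree gives no exact count of arrivals, and the lineage could have passed through an unsampled country. Nor does it identify who infected whom. The supported picture is of repeated introductions, with one successful founder lineage accounting for most of the sampled infections in these men.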